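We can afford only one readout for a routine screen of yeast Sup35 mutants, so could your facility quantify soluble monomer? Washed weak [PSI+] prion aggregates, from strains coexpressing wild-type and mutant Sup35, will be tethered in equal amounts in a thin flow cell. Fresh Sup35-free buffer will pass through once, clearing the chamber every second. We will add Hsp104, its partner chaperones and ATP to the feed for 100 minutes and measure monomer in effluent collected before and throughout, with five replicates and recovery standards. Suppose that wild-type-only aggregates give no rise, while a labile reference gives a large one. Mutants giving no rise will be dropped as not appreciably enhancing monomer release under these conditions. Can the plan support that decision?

The decision rests on a flat effluent trace, so the question is whether a mutant could appreciably enhance monomer release and still give one.

The most obvious route is recapture. In a closed tube, released Sup35 can rejoin fibril ends, so substantial release may produce little free monomer. Here, a molecule has about a second to rebind before leaving, and no Sup35 returns in the feed. Even with a generous association constant of 10⁶ per molar per second and 10 nM ends, only about 1% would be recaptured. Retention near the surface could raise that figure, but the labile reference shows that monomer can escape from tethered material.

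The same flow dilutes the product into roughly 6,000 chamber volumes over 100 minutes, which could hide release through poor sensitivity or adsorption to tubing. However, the large reference signal shows that release is detectable after this dilution, while the recovery standards and five replicates establish losses and scatter. Very small effects could be missed, but the decision concerns appreciable ones.

Inactive chaperones would also give flat traces. The reference's rise upon their addition argues against this, and continuous feeding replenishes both proteins and ATP. Residual soluble Sup35 is unlikely to obscure a rise, since the aggregates are washed and each run has its own baseline. Equal loading removes differences in starting material.

Finally, a mutant might promote fragmentation, shedding oligomers that wash away before yielding monomer, or might cure the prion in cells by blocking fibril growth. Either could be biologically interesting and score negative. Neither would make the stated conclusion wrong, because such a mutant would not be enhancing monomer release from tethered aggregates under these conditions. A fragment readout would answer a different question.

With the wild-type and reference results as supposed, a flat trace has the meaning assigned to it. The plan supports dropping those mutants on the stated terms, and the screen can proceed with soluble monomer as its only readout.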